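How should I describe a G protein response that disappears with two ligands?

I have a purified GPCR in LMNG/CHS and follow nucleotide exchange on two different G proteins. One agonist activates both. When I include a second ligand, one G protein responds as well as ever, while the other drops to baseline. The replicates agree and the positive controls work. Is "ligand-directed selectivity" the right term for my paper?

This pattern can arise because the ligands favor one partner, or because the receptor is in detergent. Even LMNG/CHS can remove a single response and spare the others, and your replicates and controls all share those micelles.

Before choosing a term, move the same preparation into lipid, such as bicelles. Test both G proteins with no ligand, each ligand and the pair, against the ligand-free baseline in lipid. If the response returns, its loss depends on the environment. If it stays absent there and in cells, selectivity is supported.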